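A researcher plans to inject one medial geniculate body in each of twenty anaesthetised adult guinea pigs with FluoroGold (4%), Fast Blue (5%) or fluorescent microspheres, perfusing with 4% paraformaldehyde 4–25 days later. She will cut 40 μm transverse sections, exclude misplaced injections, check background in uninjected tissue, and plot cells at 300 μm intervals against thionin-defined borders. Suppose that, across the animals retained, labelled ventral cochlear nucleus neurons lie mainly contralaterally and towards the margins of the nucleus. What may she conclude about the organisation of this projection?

A cochlear nucleus neuron with terminals in the deposit takes up tracer over the first minutes to hours and begins carrying it towards its soma. The route is roughly 10 to 20 mm, and retrograde transport covers tens of millimetres or more per day, so even four days allows arrival and accumulation. Over the following weeks, the neuron holds FluoroGold and microspheres largely in lysosomal compartments and retains Fast Blue in its cytoplasm. These labels normally remain detectable at 25 days and do not ordinarily cross synapses. Perfusion then fixes the cell where it has always been, so its position still reports the origin of an axon reaching the injection.

The tracers do differ in uptake, spread and brightness, and survival time may alter the number of cells detected. To create the reported pattern, however, those differences would have to conceal ipsilateral and central neurons selectively, across chemically different tracers. Central and marginal cells have nearly the same transport distance, and there is no good reason for one group to lose label much sooner. Agreement across tracers and times therefore strengthens the result. Labelling with microspheres, which spread little and enter intact passing fibres poorly, also argues against uptake outside the target.

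Sampling every 300 μm misses many cells, but it samples both sides and both core and margins, so it limits total counts without plausibly creating this distribution.

She may conclude that the guinea pig ventral cochlear nucleus sends a direct, predominantly crossed projection to the medial geniculate body, arising mainly from neurons near its margins and bypassing the relay in the inferior colliculus. The data do not establish absolute cell numbers, the subdivision receiving the terminals or the pathway's function.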